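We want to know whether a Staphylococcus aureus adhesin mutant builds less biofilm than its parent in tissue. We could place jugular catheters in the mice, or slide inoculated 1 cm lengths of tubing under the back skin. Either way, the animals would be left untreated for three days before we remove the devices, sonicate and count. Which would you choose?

Your second option puts bacteria in a narrow, stagnant space, and such spaces can distort any test in which an outside agent must reach its target. Subcutaneous tubes have no blood flow and become plugged with tissue and immune cells. This probably explains why an active systemic antibiotic can appear useless in them, and it is why treatment studies should use pieces split lengthwise and laid lumen-down.

That error requires a drug to be kept out, however, and your animals receive none. You are measuring biofilm formation, which intact tubes support well. Nor does your question involve blood flow, so vascular surgery offers you little.

Choose the subcutaneous pieces and leave them whole. Give both strains the same inoculum, implant them identically, and compare counts on day three.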